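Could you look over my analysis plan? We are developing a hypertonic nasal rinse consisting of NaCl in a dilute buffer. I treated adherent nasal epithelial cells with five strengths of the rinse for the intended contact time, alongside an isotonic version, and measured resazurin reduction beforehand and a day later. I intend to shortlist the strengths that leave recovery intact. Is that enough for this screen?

Yes, go ahead. Express each well's after-to-before ratio relative to the isotonic rinse, and shortlist strengths comfortably below where recovery drops.

I would ask for a matching sucrose series if you wanted a general shrinkage limit, for example to design a freezing procedure. Salt can look gentler than sugar at the same nominal osmolality in endothelial cultures, although labs disagree and you would need to test your own cells. Your product's active solute is NaCl itself, so your curve already captures the relevant combination of water loss and salt exposure.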